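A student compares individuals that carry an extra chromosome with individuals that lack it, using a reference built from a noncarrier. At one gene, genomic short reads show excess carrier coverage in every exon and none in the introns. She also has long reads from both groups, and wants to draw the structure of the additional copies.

1. Can she draw them without introns?

She cannot yet. Retrocopies fit the pattern, but so do complete copies with introns too divergent for short reads to align.

2. How could she reveal such introns?

She should map both groups' long reads with a genomic aligner, looking for carrier excess throughout the gene and variants concentrated in introns.

3. If no long-read excess appears, are retrocopies excluded?

No, standard alignment can miss them. She should separately realign candidates, including clipped and unmapped reads, with a splice-aware tool and look for directly joined exons.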